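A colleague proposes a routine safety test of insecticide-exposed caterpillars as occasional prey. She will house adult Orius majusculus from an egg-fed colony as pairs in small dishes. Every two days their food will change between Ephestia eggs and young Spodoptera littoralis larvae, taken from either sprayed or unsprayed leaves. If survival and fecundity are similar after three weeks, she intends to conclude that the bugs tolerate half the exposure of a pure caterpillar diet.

The detail that stands out is that the bugs are never more than two days from a rich meal. On such a schedule they remove roughly a third as many larvae per prey period as on larvae alone. A reassuring result could therefore reflect very little exposure, although alternation does not guarantee that toxic effects vanish.

She should add exclusive feeding on exposed larvae as the worst case, with a matching unexposed group. She also needs eggs alternating with no prey, with half the replicates starting on each phase. Provided those bugs survive the gaps, performance equal to that of bugs given larvae between egg meals means the larvae add no detectable benefit.

Before the main test, she should stock larva-only, alternating and predator-free dishes with the same surplus for two or three cycles, separately for exposed and unexposed larvae. Losses under exclusive feeding must clearly exceed those without bugs. After subtracting background losses, she should calculate removal per living bug per prey period and divide the alternating value by the exclusive value.

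Multiplying this ratio by the share of time on larvae gives an opening estimate of relative dose, though one that has yet to be checked against actual ingestion. A ratio around 0.3 would suggest 15% where she assumes 50%. Her own counts should set the figure for insecticide-exposed prey.

Why do the bugs take so few larvae? Most likely they live on reserves from the eggs and pass over the poorer food. They certainly tolerate two days without prey. It is also possible that bugs raised on eggs avoid unfamiliar prey that moves.

Either cause calls for the same changes. She should proceed with the added groups, judge worst-case safety from exclusive feeding, and drop the claim of half exposure unless her ratio comes out near 1.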